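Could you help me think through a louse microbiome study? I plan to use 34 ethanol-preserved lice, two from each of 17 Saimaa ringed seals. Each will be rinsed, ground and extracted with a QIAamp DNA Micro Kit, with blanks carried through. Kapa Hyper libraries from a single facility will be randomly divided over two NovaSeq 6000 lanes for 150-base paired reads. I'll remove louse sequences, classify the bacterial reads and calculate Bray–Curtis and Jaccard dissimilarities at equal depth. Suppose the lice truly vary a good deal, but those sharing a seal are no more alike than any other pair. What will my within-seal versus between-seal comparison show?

Within-seal and between-seal dissimilarities should be about the same on both measures, with fairly high values and broadly overlapping distributions. Your 17 within-seal pairs are effectively drawn from the same population as the 544 between-seal pairs.

A lane effect could create false resemblance if lice from one seal were systematically sequenced together, but random allocation breaks that link, and equal depth removes differences in sampling effort. Test by permuting seal labels among lice, since the pairwise distances aren't independent. Expect a nonsignificant result, apart from the usual 5% chance of a false positive, and a PERMANOVA R² near 0.48, which is simply the chance expectation (16/33) for this design.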